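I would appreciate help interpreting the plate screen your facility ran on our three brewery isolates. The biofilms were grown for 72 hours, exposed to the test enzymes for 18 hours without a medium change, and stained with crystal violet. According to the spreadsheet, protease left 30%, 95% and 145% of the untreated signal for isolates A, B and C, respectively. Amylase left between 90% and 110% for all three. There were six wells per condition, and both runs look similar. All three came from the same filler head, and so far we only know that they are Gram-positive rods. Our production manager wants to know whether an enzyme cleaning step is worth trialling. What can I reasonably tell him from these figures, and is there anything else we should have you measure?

You can tell him that a small protease trial is reasonable, but these results don't yet justify changing the cleaning routine. Protease reduced staining by about 70% for A, did essentially nothing to B and increased it by 45% for C. Amylase showed no useful effect. Since all three share a filler head, protease alone could leave two behind.

The increase in C appeared in both runs, so it is probably real, but it need not mean more biofilm. Protease may loosen cells without detaching them, leaving a layer that takes up more dye. Over 18 hours in spent medium, the enzyme preparation or digested proteins may also have fed further growth. Crystal violet doesn't tell you whether anything was killed.

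Next, ask us to test washed biofilms with a commercial cleaner at its recommended dose and temperature for a realistic 15 to 30 minutes. Have us try DNase on B and C too, since extracellular DNA may be holding them together. We should also compare active protease, heat-inactivated protease and its complete buffer on C for 18 hours, with cell-free blanks and attached cell counts. More stain without more cells would point to dye binding, while more cells with both proteases would point to feeding.

The deciding experiment is to grow the isolates, separately and mixed, on stainless steel and compare your current cleaning with and without the enzyme step, counting survivors. A consistent extra tenfold reduction would be a sensible threshold for a line trial.

Have the isolates identified by MALDI-TOF or 16S sequencing and tested for growth in your beer. Meanwhile, inspect that filler head's seals, since worn ones shelter biofilm from any cleaner.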